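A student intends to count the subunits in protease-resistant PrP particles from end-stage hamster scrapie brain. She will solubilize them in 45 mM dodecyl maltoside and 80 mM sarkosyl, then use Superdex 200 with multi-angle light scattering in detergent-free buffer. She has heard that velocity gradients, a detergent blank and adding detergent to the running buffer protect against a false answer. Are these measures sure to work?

**1. Will a gradient reveal large particles that the column makes look small?**

Yes. Hamster prions of one strain, at least, stick in this column and elute near 66 kDa BSA, suggesting two to four subunits, yet most of their PrP outpaces a 665 kDa standard in the centrifuge. She should run load and peak on 4–48% iodixanol at 200,000 × g for 1 h at 4 °C, with 15–665 kDa standards and sample density matched to the gradient's top. This bounds the size, subject to shape and density. It gives no exact subunit count and may overlook a small-particle minority.

**2. Will the blank show whether detergent could account for her scattering peak?**

Yes. Micelles scatter near BSA strongly enough to bury dilute protein. She should inject both detergents at the sample's concentrations and attribute no peak they reproduce to PrP.

**3. Will detergent in the running buffer make column sizes trustworthy, and what should she report?**

No. Rerunning in her solubilization buffer is a test for retention. It moves most PrP toward the void for one strain, and perhaps others, but that does not validate the calibration. Resin pull-downs with and without detergent, or 300 kDa ultrafiltration, merely add support.

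Because laboratories disagree, she needs to test her own extract. She should spin 300 μL each of load (still in detergent), late peak and buffer-matched thyroglobulin at 25,000 × g for 30 min, then assay the top half, bottom half and pellet. If both samples have more PrP in the pellet than on top while thyroglobulin stays up, she discards the column's size. Any other outcome means "size undetermined" pending gradients.

Small oligomers can dominate after in vitro amplification, and by some accounts in early infection, but end-stage protease-resistant particles are mostly large. She should report the gradient's bound and leave out an exact stoichiometry.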